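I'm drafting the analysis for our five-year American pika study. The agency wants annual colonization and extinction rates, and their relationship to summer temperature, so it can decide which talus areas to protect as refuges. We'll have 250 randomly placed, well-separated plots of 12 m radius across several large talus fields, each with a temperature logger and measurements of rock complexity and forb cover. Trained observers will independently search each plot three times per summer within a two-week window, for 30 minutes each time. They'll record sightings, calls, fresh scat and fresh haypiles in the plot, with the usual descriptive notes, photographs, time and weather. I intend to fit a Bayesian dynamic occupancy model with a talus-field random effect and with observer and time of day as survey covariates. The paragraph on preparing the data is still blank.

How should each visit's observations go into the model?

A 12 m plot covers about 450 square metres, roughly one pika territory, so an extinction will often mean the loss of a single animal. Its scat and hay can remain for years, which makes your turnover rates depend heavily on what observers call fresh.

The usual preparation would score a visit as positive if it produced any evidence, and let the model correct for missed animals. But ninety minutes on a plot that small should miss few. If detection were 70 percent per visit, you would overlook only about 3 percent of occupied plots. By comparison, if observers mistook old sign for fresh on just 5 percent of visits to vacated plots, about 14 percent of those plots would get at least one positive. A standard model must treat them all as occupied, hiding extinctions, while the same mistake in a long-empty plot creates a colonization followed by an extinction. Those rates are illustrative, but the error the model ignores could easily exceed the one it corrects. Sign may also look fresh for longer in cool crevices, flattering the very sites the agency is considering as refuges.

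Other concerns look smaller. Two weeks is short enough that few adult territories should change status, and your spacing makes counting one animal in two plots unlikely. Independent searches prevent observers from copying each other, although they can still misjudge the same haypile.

The model must therefore allow false positives, and estimating them calls for some records that are beyond doubt. Which ones qualify? A confident sighting inside the plot does. A call identifies the species, but its position is hard to judge across talus, and the next territory may begin just beyond your boundary. Treating calls as certain risks turning neighbors into colonists. Scat can fall on either side, since pellets still held together by fresh mucus must be recent, whereas merely greenish ones may not be.

Have observers document those details, and grade each detection as unambiguous or ambiguous by rules written in advance, with calls and lone haypiles in the ambiguous class. Then enter sightings, calls, scat and hay as four binary records per visit, tied to the same annual occupancy state. Each needs its own true and false detection probabilities because each is missed and mistaken for different reasons. Fix false detection at zero only for unambiguous records. Finally, check whether the refuge ranking changes when errors in aging sign are allowed to vary with temperature.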